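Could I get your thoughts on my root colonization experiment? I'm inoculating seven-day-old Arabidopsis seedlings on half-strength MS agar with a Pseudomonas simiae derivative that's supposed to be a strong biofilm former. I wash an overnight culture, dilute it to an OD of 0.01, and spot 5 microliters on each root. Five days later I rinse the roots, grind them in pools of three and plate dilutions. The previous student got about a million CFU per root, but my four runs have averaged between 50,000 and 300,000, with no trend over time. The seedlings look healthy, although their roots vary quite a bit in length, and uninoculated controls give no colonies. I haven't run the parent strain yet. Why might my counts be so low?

My best bet is a difference in how you and the previous student harvest or normalize, since your counts still show substantial colonization. I'd consider these causes in order:

1. Rinsing or grinding differs. Vigorous rinsing removes cells, while incomplete grinding leaves clumps that each give one colony. Standardize the rinses and homogenize with beads until no fragments remain.
2. Your roots are smaller, or the plates drier. Match the earlier growth conditions, especially any sucrose in the agar, and report CFU per centimeter or milligram of root.
3. The calculations differ. Check the old notebook, because a million per pool of three is close to your best run.
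4. The derivative has changed. Restreak from the original freezer stock and check its biofilm phenotype with crystal violet. Start each culture from a fresh colony, since variants that drop costly matrix production can spread within one shaken overnight. Your strain may not do this, but if its colonies are normally wrinkly, count smooth and wrinkly ones separately from both the inoculum and the roots.

Next time, run the parent alongside the derivative on roots of similar length. Plate the inoculum, which should deliver a few tens of thousands of cells per root, and plate the rinses as well as the homogenates. If the missing cells turn up in the rinse, washing explains the gap, and if further grinding raises the count, recovery does.

If neither helps and the stock and inoculum check out, use your own baseline. The comparison with the parent matters more than matching the old number.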